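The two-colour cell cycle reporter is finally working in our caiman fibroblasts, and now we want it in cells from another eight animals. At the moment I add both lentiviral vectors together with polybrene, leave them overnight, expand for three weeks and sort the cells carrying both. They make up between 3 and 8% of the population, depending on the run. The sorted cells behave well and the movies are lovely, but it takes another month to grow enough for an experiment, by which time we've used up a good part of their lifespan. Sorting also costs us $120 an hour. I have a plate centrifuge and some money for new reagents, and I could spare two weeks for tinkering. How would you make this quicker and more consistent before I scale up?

I'd concentrate the viruses, spin them onto the earliest passage cells you have, test a warmer overnight infection, and sort at day 7 to 10. Your 3 to 8% is what you'd expect if each vector reached roughly 17 to 28% of cells. Raising each to 70% gives about half double positives, saving three or four doublings.

I'd use the fortnight like this:

- Make or buy one batch of each virus, enough for all eight animals. Concentrate it 20 to 50 times with Lenti-X Concentrator or PEG and freeze single-use aliquots, which should remove much of the variation.
- Seed a 24-well plate at 40 to 50% confluence and try your current dose, then three and ten times as much. Include each vector alone to find the weaker one.
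- Compare your overnight method with a duplicate plate spun at 800 to 1,000 g for 60 to 90 minutes at about 30 °C, in sealed carriers. Keep your usual polybrene, or try LentiBOOST if it slows growth.
- If you normally infect at around 30 °C or below, give another plate its 12 to 20 hours with virus at 37 °C, then change the medium and return it to the usual temperature. Warmth can raise efficiency, probably by helping the vector's enzymes. The gain and heat tolerance are uncertain in caiman cells, so include warmed virus-free wells and check that they keep dividing.
- Read the plates on an analyser after a week, and choose the condition with the lowest dose giving plenty of both colours with normal growth.

If this is FUCCI, the colours overlap only briefly in the cycle, so a double-positive gate misses many cells carrying both vectors. Your true rate may already be well above 8%. Filming an unsorted well through a full cycle will tell you.

At around half carrying both, you may be able to skip sorting and simply analyse cells that change colour. Otherwise, transduce more cells at the start and sort several animals in one booking, replating densely in partly conditioned medium.

The best alternative is a single vector carrying both reporters and a drug marker, such as FastFUCCI. Selection then replaces sorting, but you'd need to validate it in caiman cells, so I'd switch only if the pilot disappoints. Either way, freeze untransduced cells from every animal and try two animals before committing the rest.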